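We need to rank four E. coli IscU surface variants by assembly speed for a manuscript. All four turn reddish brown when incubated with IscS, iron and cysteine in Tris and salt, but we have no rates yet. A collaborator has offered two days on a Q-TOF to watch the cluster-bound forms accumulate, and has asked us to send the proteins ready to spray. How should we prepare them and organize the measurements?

Send them in deoxygenated 200 mM ammonium formate, pH 8.0, and ask your collaborator to keep them in it. "Ready to spray" normally means ammonium acetate, which suppresses IscS-driven assembly and could squeeze your variants toward one slow rate. Their color in Tris says nothing about activity after exchange.

Before shipping, strip zinc equally from all four, since it blocks iron binding. Set up each anaerobically at 10 µM with 2 mM DTT, 50 µM L-cysteine and 20 µM ferrous ammonium sulfate, and initiate with 0.2 µM IscS. Measure the initial rise at 456 nm in formate and again in 50 mM Tris, 150 mM NaCl, pH 8.0. Expect formate to be slower, and estimate its inhibition as 1 − (formate slope/Tris slope). If the order changes between buffers, your manuscript must say that the ranking depends on the medium.

On the Q-TOF, acquire each freshly started reaction for 25–30 minutes and log the mixing delay. Trust the ranking when the cluster-bound share of IscU tracks the corresponding optical trace.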